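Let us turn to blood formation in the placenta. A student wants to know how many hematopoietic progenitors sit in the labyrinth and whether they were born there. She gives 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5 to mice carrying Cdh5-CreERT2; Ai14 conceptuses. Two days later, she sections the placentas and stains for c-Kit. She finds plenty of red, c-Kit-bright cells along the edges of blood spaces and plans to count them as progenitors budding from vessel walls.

Those cells sit beside blood spaces, but whose blood is it? Maternal spaces are bordered by sinusoidal trophoblast giant cells, which express c-Kit strongly and are labeled by this driver, probably through their own Cdh5 expression. She may well be counting trophoblast.

Begin by walking across the barrier from mother to fetus. The giant cells show red. So does the first syncytial layer, SynT-I. The second, SynT-II, is dark. Then most fetal endothelium is red again. Draw that dark stripe between two red compartments.

Next, consider timing. Her pulse should mark roughly seven in ten true progenitors. Dosing at E7.5 would catch only about one in twenty, and little labyrinth endothelium, although most fetal macrophages and parietal giant cells would be labeled.

Now she must find those layers in her tissue. She stains MCT1 for SynT-I and MCT4 for SynT-II, and resolves them alongside tdTomato on a confocal. She needs both, because MCT4 by itself would falsely reassure her that trophoblast is negative. Endomucin or CD34 on adjacent sections locates the fetal vessels.

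Then comes the decisive step. She accepts a progenitor only if it has c-Kit, has nuclear RUNX, and lies within a fetal vessel. Only afterward does she consult the red channel, dividing the red progenitors by all the progenitors she accepted.

Were they born there? This experiment cannot say, because the same pulse marks aortic endothelium, whose progeny can travel. A useful comparison is Hoxa13-Cre, which marks allantoic derivatives, including virtually all placental endothelium, yet hardly any placental progenitors. Should she move on to a Cdh5-driven knockout, she must also assay deletion in trophoblast, since Ai14 color does not establish it.

Finally, this picture rests on little evidence, and we do not know how complete trophoblast labeling is. Repeat the stains for any other dose, stage, reporter, or Cdh5 line.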